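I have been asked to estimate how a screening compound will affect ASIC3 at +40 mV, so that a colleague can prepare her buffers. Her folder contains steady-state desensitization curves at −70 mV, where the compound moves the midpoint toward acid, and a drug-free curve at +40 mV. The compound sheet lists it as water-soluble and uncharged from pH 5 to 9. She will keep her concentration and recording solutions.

Can I carry the shift across voltages? That goes wrong with amiloride, a cation that enters the pore. Positive voltage pushes it out, and its shift of steady-state desensitization nearly disappears even though its other gating effects remain. But that argument needs a charge for the membrane field to act on. This compound is neutral throughout our pH range, so I have no such reason to discount its effect or to add a voltage series.

I will make the ordinary estimate. First I will fit all three normalized curves to 1/[1 + 10^(n(pH50 − pH))], allowing each its own slope. The control midpoint minus the drug midpoint at −70 mV gives the shift. Subtracting that from the control midpoint at +40 mV gives the predicted midpoint with compound.

Her buffers should bracket both the control and predicted midpoints and reach both plateaus. I will label the number as a prediction, which her planned recordings, with their usual concurrent controls, will check.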